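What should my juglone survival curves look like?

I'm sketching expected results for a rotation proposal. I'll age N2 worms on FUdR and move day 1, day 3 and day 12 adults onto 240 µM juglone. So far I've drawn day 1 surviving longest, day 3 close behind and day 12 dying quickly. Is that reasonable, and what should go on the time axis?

I'd tentatively redraw it with day 3 on top, day 12 next and day 1 dying first. Resistance can go up before it comes down, which makes day 1 a risky stand-in for "young." Leave the time axis schematic until you've piloted your dose and staging. This ordering comes from a single lab, and others get mixed early trends.

Add days 5 and 8 so you can find your peak and measure the drop from there. Note hours since the final molt, stagger the cohorts onto one fresh batch of plates, and count hourly. Use three or more biological replicates of twenty worms at each age.

Also run 2–4 mM paraquat and 37°C plates, where I'd expect early adults to beat old ones. If only juglone flips, limit your claim to that assay.

Faster feeding might give day 1 worms a bigger dose, but label that as untested. Adults may actually gain defenses: in liquid, resistance can build until about day 6 at 42°C and day 10 in 7% tert-butyl hydroperoxide. That peroxide gain holds when feeding is impaired.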